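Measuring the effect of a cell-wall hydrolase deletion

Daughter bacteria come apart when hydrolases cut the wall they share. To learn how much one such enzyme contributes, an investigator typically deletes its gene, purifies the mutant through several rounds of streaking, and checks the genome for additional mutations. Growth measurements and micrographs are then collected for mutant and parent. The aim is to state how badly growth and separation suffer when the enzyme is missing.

A separation mutant can shed much of its defect in about five passages while its genome shows no suppressor. Routine purification may thus erase part of what was to be measured. The evidence is qualitative and from one species, and the mechanism is unknown, so each new mutant needs its own check.

Freeze several independent isolates at once, including tiny or sticky colonies, or rebuild the deletion if no early stock survives. Record their phenotypes immediately on plates, as they may fail in broth. Passage mutants and parent at least five times, or as often as the working strain if that is more, counting construction steps and freezing intermediates. Then examine early and late stocks together with minimal regrowth. Score growth, texture and chaining separately, using gentle light microscopy to see whether the longest chains and clumps vanish. Sequence both stages and complement the deletion, remembering that neither test shows that severity was preserved.

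If the defect fades, report both states with passage numbers and take the earliest as the best estimate. Later cultures are suitable for traits that hold steady.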